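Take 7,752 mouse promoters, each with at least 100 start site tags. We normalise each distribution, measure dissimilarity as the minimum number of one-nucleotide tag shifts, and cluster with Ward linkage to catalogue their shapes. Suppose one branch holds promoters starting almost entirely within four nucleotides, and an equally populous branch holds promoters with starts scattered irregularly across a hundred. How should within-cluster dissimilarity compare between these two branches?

Let's start with what the distance responds to. We are moving one pile of tags until it matches another, so the cost is the fraction moved times the distance travelled. We'll assume that the profiles share a sensible alignment. Two promoters confined to the same four nucleotides can then differ by at most three nucleotides per tag, and usually by about one or less. Across a hundred nucleotides, differently placed peaks can easily cost ten or more. Normalising removes differences in expression, but it leaves width in the measure.

What else could give or hide that signal? Stray distant tags could inflate the narrow branch, but moving 2% of tags by fifty nucleotides adds only one unit. Sampling matters more for interpretation. Suppose there were no real variety within either branch, and we drew 100 tags repeatedly from one flat profile. Pairs would differ by roughly four to five nucleotides for the broad profile, and roughly 0.15 for the narrow one. We would therefore see a looser broad branch even if all its promoters had the same underlying shape.

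We might also worry that Ward linkage produces tidy branches from a continuum. It can, so the tree alone doesn't establish natural classes. But we calculate the pairwise distances before building the tree, and to reverse this comparison the broad branch would have to contain near copies of one profile. That is unlikely for an equally large group with irregularly scattered starts.

So we should expect much higher within-cluster dissimilarity in the scattered branch, plausibly by roughly an order of magnitude, with the narrow branch merging low in the tree. Before reading that as greater biological diversity, we should compare it with resampled profiles matched for width and tag count.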